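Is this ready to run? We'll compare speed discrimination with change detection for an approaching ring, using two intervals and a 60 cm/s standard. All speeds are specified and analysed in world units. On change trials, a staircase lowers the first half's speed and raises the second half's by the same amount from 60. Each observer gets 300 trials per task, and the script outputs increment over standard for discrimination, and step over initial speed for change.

With approaching objects, most reviewers would ask about mixing retinal and world speeds, but you use world units throughout.

I'm more concerned that your two outputs use different rulers, one laid across the alternatives and one along a single alternative. If both tasks can be done by the same comparison, measuring them differently creates a gap in the results with no gap in ability.

Consider someone who can just tell 66 from 60. Your script gives her 0.10. She can also pick out a 54-to-66 trial by its faster finish, without ever seeing the step, and for that it gives her 12/54, or 0.22. Using the full step makes equal sensitivity look about 1.4 to 2 times worse, depending on strategy, and dividing by 54 adds the rest. You would report a deficit that the script had made.

The stimuli can stay, but change the output first. The figure to set beside ordinary discrimination is (end speed − 60)/60. Fit accuracy against that, take both thresholds at the same percentage correct, and keep the full step as a labelled secondary result. Have the script also return the ratio of the rescored change threshold to the ordinary one, with a confidence interval, and test whether it exceeds 1.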